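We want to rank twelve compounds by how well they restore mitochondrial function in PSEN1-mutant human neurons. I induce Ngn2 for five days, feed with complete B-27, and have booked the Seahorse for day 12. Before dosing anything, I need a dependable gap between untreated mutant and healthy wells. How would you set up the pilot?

Move mutant and healthy cells into B-27 minus antioxidants on day 5, and make that your screening condition. Complete B-27 probably buffers the mutant's stress, which could leave nothing to rescue. Measure spare capacity as FCCP-stimulated divided by basal respiration, subtracting the rotenone/antimycin rate from both.

Book day 20 as well. With Ngn2 alone the gap may take that long, whereas co-inducing miR-9/9* and miR-124 can reveal it by day 12. Results differ between labs, so confirm the gap alongside complete-B-27 wells before using any compounds.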